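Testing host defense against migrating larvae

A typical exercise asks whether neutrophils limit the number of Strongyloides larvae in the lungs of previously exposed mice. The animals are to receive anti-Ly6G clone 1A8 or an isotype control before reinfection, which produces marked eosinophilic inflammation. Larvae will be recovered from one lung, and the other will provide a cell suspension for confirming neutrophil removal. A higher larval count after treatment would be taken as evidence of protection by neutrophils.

A quick reading could award neutrophils the credit for protection supplied by eosinophils. Treatment with 1A8 can deplete both in eosinophil-rich lungs, although helminth models remain an open question on this point.

Use the suspension to compare absolute eosinophil numbers between groups. Select CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, and inspect cytospins. Neither granulocyte should be defined by Ly6G, since eosinophils can bear it and treatment can mask it. Unchanged eosinophil numbers permit the usual conclusion.

Reduced numbers require a comparison with anti-CCR3 (6S2-19-4) and its rat IgG2b control. The dose is 100 µg intraperitoneally in 200 µL PBS, one day before challenge and two days after. Confirm that neutrophils remain and that eosinophil loss, 100 × (1 − treated count / isotype count), is at least that seen with 1A8.

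More larvae after 1A8 alone supports protection by neutrophils. If both treatments raise the burden, first try 1A8 against isotype in eosinophil-deficient animals, and claim a separate neutrophil role only if the increase persists.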